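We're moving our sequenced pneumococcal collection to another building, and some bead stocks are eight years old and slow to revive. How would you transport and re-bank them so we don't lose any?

I'd move them frozen on plenty of dry ice, straight into a freezer already at −80°C. Rescue the slow or irreplaceable stocks beforehand, and send duplicates on a separate trip.

Keeping the vial frozen, streak a bead onto fresh blood agar and incubate at 35 to 37°C in 5% CO2 for up to 48 hours. If nothing grows, try several beads in Todd-Hewitt broth with 0.5% yeast extract, plating at the first turbidity.

Subculture once, check purity and optochin susceptibility, and harvest a heavy sweep at 16 to 18 hours, before autolysis takes hold. Freeze duplicates in STGG or 15 to 20% glycerol broth, in separate freezers.

Record the extra passages, since these are sequenced strains, and keep the originals even after the new stocks pass a test revival.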